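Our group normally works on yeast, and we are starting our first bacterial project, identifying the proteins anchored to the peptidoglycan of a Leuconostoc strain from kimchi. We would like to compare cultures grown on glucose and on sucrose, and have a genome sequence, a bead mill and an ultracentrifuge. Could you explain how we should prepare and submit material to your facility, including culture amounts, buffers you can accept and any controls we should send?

Please send purified, SDS-washed cell walls, which we can digest directly with trypsin. Grow four independent 100 ml cultures per sugar in MRS containing 2% glucose or sucrose at 25 to 30 °C without shaking. Harvest at an OD600 of about 0.6 to 0.8 and record the pH. Sucrose often makes Leuconostoc slimy with dextran, so dilute viscous cultures in cold PBS, spin at 10,000 g and wash three times. If you need dextranase, treat both sets.

Mill with protease inhibitors and 0.1 mm beads, smaller than those for yeast, for about six 45-second bursts, cooling between them. Let the beads settle, then pellet the walls at 20,000 g for 20 minutes. You won't need the ultracentrifuge. Boil twice in 4% SDS for 15 minutes, then wash five times with warm water, once with 1 M NaCl and twice more with water. This enriches for covalent attachment, so keep the SDS extracts if other wall proteins interest you. Some strongly bound or trapped proteins may remain, so report hits as tightly wall associated, with those carrying an LPXTG-type sorting signal as the best candidates for anchoring. Proving the bond would need a separate analysis of the peptidoglycan-linked peptide.

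Ship pellets on dry ice, drained or in 50 mM ammonium bicarbonate, without detergent, glycerol or inhibitors. Include a whole-cell lysate from each culture to judge enrichment, a processed blank of each medium, and your predicted proteins as a FASTA file. Send one pilot pair first, so that any dextran or SDS carryover shows up before you prepare the rest.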